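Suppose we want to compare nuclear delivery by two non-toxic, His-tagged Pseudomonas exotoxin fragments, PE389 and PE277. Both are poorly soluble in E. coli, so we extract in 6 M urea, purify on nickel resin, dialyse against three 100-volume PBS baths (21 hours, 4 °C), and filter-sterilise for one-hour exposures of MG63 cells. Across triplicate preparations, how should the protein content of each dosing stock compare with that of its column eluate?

We should expect each dosing stock to contain less protein than its eluate, possibly much less, with recovery varying between fragments and preparations. Both proteins are poorly soluble, and it is the urea that keeps them dissolved. Three 100-volume baths reduce it to micromolar levels if each equilibrates, so chains that fail to refold in PBS are likely to aggregate, and the sterilising filter will remove the larger aggregates. We cannot predict how much will be lost, and unequal losses could masquerade as a difference in nuclear delivery. We should therefore measure protein after filtration and dose MG63 cells at equal molar concentrations, trying stepwise dialysis with arginine if recovery is poor.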